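Dear student,

A genome researcher would reasonably assume that more sequencing reads mean more copies of a chromosome. But in Hi-C, which captures contacts between pieces of DNA, the inactive X yields more than its share, possibly owing to its folding. A difference in shape would then be read as one in number.

Psychologists can be caught out too. When people classify briefly glimpsed symbols by shape or by meaning, the task that puts the barely visible symbols together gains accuracy, probably because a blank impression guides guessing. In each case, something incidental lifts the score and earns a false interpretation. Now for your project.

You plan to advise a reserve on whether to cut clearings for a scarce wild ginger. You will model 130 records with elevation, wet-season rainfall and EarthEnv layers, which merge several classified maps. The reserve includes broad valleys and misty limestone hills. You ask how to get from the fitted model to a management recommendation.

You too will be comparing things on a number that has more than one source. Your class scores stand for cover as reads stand for copies, but they also rise with agreement among maps, much as accuracy rises with helpful guessing. If the maps quarrel over those hills, even unbroken forest may receive a middling forest score. The ginger could appear to avoid every class, and you might advise opening the canopy that shelters it.

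The psychologist can adjust each symbol's visibility, but you must work with the maps you have. So first tabulate the responses, watching for contrasting classes that all decline. Next, map the highest land class score in every pixel. Lay it beside suitability, and compare ginger sites with background points. If the suitable places have low values, tell the reserve that this could mean mosaics, ill-fitting classes or misclassification. Record the canopy at those sites before you recommend any cutting.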